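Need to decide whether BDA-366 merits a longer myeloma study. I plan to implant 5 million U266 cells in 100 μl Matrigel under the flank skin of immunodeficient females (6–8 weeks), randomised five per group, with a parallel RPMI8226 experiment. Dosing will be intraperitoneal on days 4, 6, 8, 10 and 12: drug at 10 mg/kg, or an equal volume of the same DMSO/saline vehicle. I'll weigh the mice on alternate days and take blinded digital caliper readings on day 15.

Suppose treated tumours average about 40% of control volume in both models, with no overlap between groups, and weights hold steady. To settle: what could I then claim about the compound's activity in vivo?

With five mice per group, complete separation gives an exact two-sided Mann–Whitney p of 2/252, or about 0.008, in each model. Randomisation and blinded readings guard against allocation and measurement bias, and agreement between two lines makes a quirk of one unlikely.

Could five injections of DMSO have shifted tumour growth? Possibly a little, but both arms receive the same vehicle, volume and schedule, so any shift is shared. To create a 60% gap, the solvent would have to act very differently in the treated mice, and nothing here suggests that. The difference belongs to the drug.

Dosing begins on day 4, while the grafts are still establishing, so the day 15 readings measure inhibition of early growth. Steady weights argue against general sickness or reduced feeding as the reason for the smaller tumours, and indicate no gross toxicity over this period.

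I could therefore claim that BDA-366, given intraperitoneally at 10 mg/kg on alternate days for five doses, has antitumour activity in vivo. It inhibits early growth of subcutaneous U266 and RPMI8226 xenografts, leaving tumours about 60% smaller than vehicle controls at day 15, without weight loss. That result would merit the longer myeloma study.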